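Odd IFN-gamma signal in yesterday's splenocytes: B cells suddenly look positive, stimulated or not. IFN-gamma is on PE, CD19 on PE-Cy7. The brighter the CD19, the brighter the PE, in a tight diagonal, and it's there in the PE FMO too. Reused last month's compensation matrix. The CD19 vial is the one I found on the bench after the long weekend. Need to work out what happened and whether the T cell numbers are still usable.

The CD19 PE-Cy7 has almost certainly degraded on the bench. Light damages the tandem so it emits more in PE, which explains the diagonal and the signal in my PE FMO. The old matrix is a less likely contributor.

1. To confirm, I'll run single stains of the bench vial and a properly stored one, ideally the same lot, at identical settings. More uncompensated PE relative to PE-Cy7 from the bench vial means degradation. If they match, I'll suspect the matrix.

2. To rescue yesterday's files, I'll recompensate using the bench vial on splenocytes, with the same fix/perm and voltages. I should do that today, before it changes further.

3. To check the T cells, I'll gate live, CD19-negative, CD3-positive singlets, then inspect the FMO and unstimulated samples within that gate.

The T cell numbers are probably usable, since T cells don't bind anti-CD19. If those controls are clean and the percentages hold after recompensation, I'll keep them. Otherwise I'll repeat the experiment. Either way, I'll discard the B cell IFN-gamma result and anything based on total IFN-gamma-positive cells.

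Once the controls are recorded, that vial goes in the bin. The next run gets fresh antibody and same-day compensation, with samples kept cold and dark and washed promptly out of fixative.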